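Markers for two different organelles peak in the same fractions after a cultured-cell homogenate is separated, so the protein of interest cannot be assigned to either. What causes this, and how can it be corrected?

Most often the two organelles simply have similar densities or sedimentation rates under your conditions, so you need a different gradient or a different basis for separation. Mitochondria, lysosomes and peroxisomes overlap in sucrose, as do Golgi, endosomes and plasma membrane. Measure the fractions' refractive index and blot a third organelle's marker and a cytosolic one to distinguish this from a technical fault.

If the slope is right and the peaks are sharp, it's true co-migration. Try a shallower continuous gradient around the shared density and collect 20 or so fractions, since step gradients pile organelles together at interfaces. Iodixanol at about 10 to 30% is a good start and can put peroxisomes below mitochondria, though they may run close together, while Percoll often suits dense lysosomes. If the densities match, separate by size with a short rate-zonal spin. For mitochondria and peroxisomes, gentle lysis followed by finely stepped differential spins can also give distinct profiles, probably because the larger mitochondria pellet earlier. This is less useful for peroxisomes versus ER, ER versus plasma membrane or lysosomes versus mitochondria. Which method works better varies between labs and cell types, so check both markers in a pilot.

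If membrane markers all travel together, or soluble organelle enzymes appear at the top, suspect clumping or breakage. Homogenise in cold 250 mM sucrose, 10 mM HEPES and 1 mM EDTA, stopping at about 80% cell breakage, because ruptured nuclei release sticky DNA. Load fresh post-nuclear supernatant, avoiding hard pelleting, and keep it to about a tenth of the gradient volume.

A flat density profile means the gradient mixed or was made incorrectly, so pour it again and use gentle braking. If the slope is fine but everything sits near the top or bottom, adjust the spin time or density range. Also check a second marker for each organelle, since some occupy more than one compartment. LAMP1, for example, marks late endosomes as well as lysosomes.

If the overlap persists, shift one organelle and see whether your protein follows. Stripping ribosomes with puromycin and high salt lightens rough ER, and loading cells with iron dextran lets you remove lysosomes magnetically. Otherwise, immunoisolate one organelle or use microscopy. Throughout, load equal volumes and plot whole profiles, because different shoulders can support an assignment even when the peaks coincide.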